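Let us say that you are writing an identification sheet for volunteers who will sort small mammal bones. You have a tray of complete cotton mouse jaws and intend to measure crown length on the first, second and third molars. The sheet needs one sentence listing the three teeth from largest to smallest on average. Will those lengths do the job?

Think about when the choice of measure matters. If you compare the cotton mouse's third molar with the inhibitory cascade's prediction, length puts it above and length-times-width area puts it below, so you analyze both. This sheet, however, only ranks the teeth against one another. The first molar is largest and the third is smallest by either measure, and adding widths would leave your sentence unchanged. Go ahead with the lengths, average them for each tooth position, and print the order.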